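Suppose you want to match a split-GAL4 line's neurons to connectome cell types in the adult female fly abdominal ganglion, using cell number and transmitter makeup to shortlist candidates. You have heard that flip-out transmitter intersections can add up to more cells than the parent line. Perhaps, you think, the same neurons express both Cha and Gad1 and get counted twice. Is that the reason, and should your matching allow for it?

Yes, allow for the excess. It happens in at least one line in this very tissue, where Cha, Gad1 and VGlut intersections total nearly twice the parent, and Cha alone is about the parent's size. We don't know how widespread that is.

But the evidence points away from your explanation. In that line, GABA staining marks most Gad1 intersection cells and shows no detectable overlap with the Cha intersection. If they were largely the same neurons, you would expect it in both. More likely, some intersection labels neurons beyond the counted parent pattern. Cha is the leading suspect, though the staining cannot assign the extra cells. Nor need they be outside the true driver pattern, because the direct reporter count could be too low.

Think about what this does to your search. Divide by the parent and you could be hunting for a population that is all cholinergic and mostly GABAergic. Subtract, and you could be hunting for leftover cells that don't exist.

So first, count the parent and all three intersections, keeping each with its own spread and number of animals. Second, compare the sum with the parent.

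Third, since you want composition, stain around six ganglia of each genotype for reporter, nuclei and GABA, for which a 1:100 antibody dilution works. Use the same imaging throughout and hide the genotypes from the counter.

Fourth, keep stained and unstained reporter cells in separate tallies, because some Gad1 cells won't stain. If the summed intersections fit inside the fresh parent count in both tallies, nesting is believable but not demonstrated. If they clearly overshoot, don't call them subsets.

Finally, in the parent ganglia alone, divide double-positive cells by all reporter cells. Build your connectome shortlist from that fraction and the parent's anatomy, and match each intersection as a population of its own.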